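A score with two inputs can flatter whichever group has more of the irrelevant one. In brain imaging, smoothing confined by anatomy may beat ordinary smoothing because it averages fewer points, and the scoring penalises averaging. The fair test compares methods that remove equal amounts of noise.

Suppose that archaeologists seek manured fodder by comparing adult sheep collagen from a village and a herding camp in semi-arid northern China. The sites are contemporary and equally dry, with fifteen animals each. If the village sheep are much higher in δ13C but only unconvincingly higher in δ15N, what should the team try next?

More bones would be the obvious purchase. But C4 plant intake, revealed by the carbon, may feed the nitrogen score as the amount of averaging feeds the imaging score. A larger sample could make a natural gap significant and get it labelled manuring.

The team should collect plants first. The region's wild C4 herbs can average about 2.3‰ higher in δ15N than adjacent C3 herbs, though findings are mixed enough to demand local measurement on unmanured ground. Ancient diets cannot be tuned like a smoothing filter, so subtract the offset times the difference in C4 share: about 1.2‰ for 50 percentage points. Extra bones should then go towards testing whether anything remains above that expectation.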